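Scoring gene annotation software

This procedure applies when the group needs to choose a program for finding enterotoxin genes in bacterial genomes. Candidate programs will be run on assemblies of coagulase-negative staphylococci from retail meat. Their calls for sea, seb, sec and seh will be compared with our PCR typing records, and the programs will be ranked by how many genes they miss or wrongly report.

Confirm that each PCR-positive reference isolate holds the gene at carrier abundance before scoring any program. In these bacteria, a weak band can reflect template thousands or even millions of times rarer than in a carrier. Software that correctly finds nothing would be penalized for it.

1. Include records marked "restreaked" or "amplicon sequenced" in the check. A trace has the right sequence too, and qPCR still picks some up after five successive single-colony transfers.

2. Extract DNA afresh, beginning with a few positives. Process a verified carrier to set the expected level, and a noncarrier and an extraction blank to reveal target introduced during handling.

3. Load 100 ng per qPCR, with two wells for the target and two for tufA, and add no-template wells. Because tufA is single-copy, it measures how many genomes went in.

4. Require normal tufA amplification from the isolates and no target in the negatives. Repeat failed runs, cleaning the workflow first if a negative amplified, since such a plate cannot support a reference label.

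5. Calculate D = Cq(target) − Cq(tufA) for each extract, then R = 2^(D of carrier − D of isolate). Assuming near doubling per cycle, R gives copies per genome relative to the carrier.

6. Label isolates with R near or above 1 as carriers. Label those at about 0.001 or less, or without detectable target, as noncarriers. Withhold the rest until several individual colonies have been retested, so that doubtful labels do not decide the ranking.

7. Keep the labels independent of the programs. Finding a gene in the genome ordinarily confirms carriage, but a candidate program must not supply its own answer key.

8. Rank the programs against the corrected labels, and charge a miss only when the isolate is a confirmed carrier.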